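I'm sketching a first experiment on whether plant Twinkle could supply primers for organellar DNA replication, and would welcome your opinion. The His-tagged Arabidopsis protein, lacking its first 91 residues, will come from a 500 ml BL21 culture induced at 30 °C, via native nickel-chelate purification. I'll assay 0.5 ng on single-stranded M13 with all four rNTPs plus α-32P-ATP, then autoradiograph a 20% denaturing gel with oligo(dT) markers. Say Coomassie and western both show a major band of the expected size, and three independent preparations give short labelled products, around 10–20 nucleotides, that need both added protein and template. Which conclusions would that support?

Let's ask what else could make short, template-dependent RNA. E. coli primase, DnaG, is the obvious candidate: it is similar in size, could hide under our band and could recur in every preparation. But 0.5 ng is only about 7 fmol of protein. Even 1% contamination gives roughly 0.07 fmol, or 7 pM in an assumed 10 µL reaction. DnaG has no particular affinity for nickel and primes bare M13 poorly without DnaB, usually being assayed at tens to hundreds of nanomolar. We fall short by roughly a thousandfold or more, so it is an unlikely explanation.

We might also suspect host RNA polymerase, but it would be similarly scarce, and on uncoated M13 we would expect longer, heterogeneous transcripts as well.

So we could reasonably conclude that this truncated Arabidopsis Twinkle has primase activity in vitro, making short RNAs on single-stranded DNA. Their lengths are approximate, since oligo(dT) migrates differently from triphosphorylated RNA. A primase-site mutant purified alongside would make the attribution firm. The result makes Twinkle a credible source of organellar primers, without yet showing that they are used. Next we would test whether an organellar DNA polymerase extends them, while a role in replication itself needs evidence from plants.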